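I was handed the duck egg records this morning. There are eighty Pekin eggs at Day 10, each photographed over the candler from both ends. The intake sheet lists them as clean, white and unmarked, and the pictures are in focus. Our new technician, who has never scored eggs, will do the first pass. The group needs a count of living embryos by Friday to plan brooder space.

Does a beginner working from photographs need anything beyond the standard vessel check? I would worry if the shells were pigmented or spotted. Markings can obscure vessels and blood rings, so living embryos get scored as dead, and I would then teach the sharpness of the air-cell border as the main cue. But these shells are white and unmarked. Light passes through readily, and a living duck embryo should have an obvious vascular network by Day 10. Failing to see one is meaningful here, so I will use the standard check.

I will ask the technician to count an egg as alive when distinct vessels branch outward from the embryo. A blood ring, or a dark spot with disintegrating vessels, counts as dead. Clear eggs go down as infertile or very early deaths. I will pick out an example of each before we start, and recandle uncertain eggs and proposed discards myself.

Friday's report can give the live count as an upper estimate for brooder places, since some embryos may still fail before hatching.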